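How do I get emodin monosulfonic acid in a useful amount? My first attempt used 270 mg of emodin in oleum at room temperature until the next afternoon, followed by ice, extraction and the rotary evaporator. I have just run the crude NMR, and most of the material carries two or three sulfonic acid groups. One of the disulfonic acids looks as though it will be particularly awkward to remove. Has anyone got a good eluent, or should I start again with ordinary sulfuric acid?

Best answer: Give that crude about three hours of stirring in acetonitrile/hexane at room temperature, without a base wash first. Emodin's oversulfonation reverses once it leaves oleum. You might predict from crowding and activation that only the most labile group would leave, stranding your awkward disulfonic acid. That argument only ranks the losses and cannot say where they end. The disulfonated material disappears too, and essentially one monosulfonic acid remains. Verify its growth by NMR against an internal standard, checking every phase, and then use silica with 10:1 ethyl acetate/ethanol.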